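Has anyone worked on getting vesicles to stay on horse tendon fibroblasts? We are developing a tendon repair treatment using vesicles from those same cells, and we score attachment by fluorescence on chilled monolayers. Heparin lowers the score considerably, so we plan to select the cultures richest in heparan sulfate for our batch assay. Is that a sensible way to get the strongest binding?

You might be selecting the poorest binders. Heparan sulfate can obstruct vesicles even when heparin, which binds more promiscuously, blocks them. Removing it from fibroblasts or their vesicles can double attachment or more.

Before choosing cultures, treat cells and vesicles separately with heparinases I and III, verify removal, and divide each binding score by its mock control. Choose the exposure using a digested sample, leaving room for five times the control signal. Ratios reliably above one indicate a barrier. Findings differ between labs, so check the direction in your horse cells.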